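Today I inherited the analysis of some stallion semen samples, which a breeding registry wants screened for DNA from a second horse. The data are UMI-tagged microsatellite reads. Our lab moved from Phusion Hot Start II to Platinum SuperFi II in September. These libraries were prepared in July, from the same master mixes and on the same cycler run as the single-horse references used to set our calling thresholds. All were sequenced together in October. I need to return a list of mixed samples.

Do our thresholds fit these libraries? They could fail if samples and references had been barcoded with different enzymes or lots. Even polymerases that share proofreading and a DNA-binding domain can differ about twofold in stutter, and consensus carries that gap through to the final counts.

Here, though, everything was amplified in July from shared master mixes. The September switch never touched these libraries, and the references already measure the stutter that the samples experienced. I can use the existing thresholds.

I'll assign reads to loci, group them by UMI and call a consensus for every family with at least three reads, just as for the references. After checking blanks and coverage, I'll identify each stallion's main alleles and divide the count of each additional allele by all consensus counts at that locus. Anything one repeat away from a main allele gets compared with its established stutter threshold, and other sequences with the ordinary noise threshold. Samples with excess alleles at several loci go on the registry's list. No new enzyme comparison is needed.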